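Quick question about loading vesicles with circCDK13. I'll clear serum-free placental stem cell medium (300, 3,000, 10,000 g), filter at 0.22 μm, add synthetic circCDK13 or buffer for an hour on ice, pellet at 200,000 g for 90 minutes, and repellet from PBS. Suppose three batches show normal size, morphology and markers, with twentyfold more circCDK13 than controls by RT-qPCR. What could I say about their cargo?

Let's follow the added RNA. Clearing and filtering remove cells and large debris, but leave protein complexes and small aggregates alongside our vesicles, even in serum-free medium. We then add a large, negatively charged molecule and hold it on ice. The cold protects the RNA, but also makes membranes less fluid, and nothing here opens a route through the bilayer. Binding to vesicle surfaces or secreted proteins is much easier than entry.

Next we spin at 200,000 g for 90 minutes. That collects vesicles, but also protein-bound RNA and some free circle, since an RNA of several hundred nucleotides sediments appreciably at this force. The PBS wash dilutes the leftover liquid, but does not reliably strip bound RNA, and the second spin brings the same complexes down again. Extraction then pools everything, so RT-qPCR cannot tell inside from outside.

Would carryover be large enough? Our baseline is endogenous circCDK13, probably far below one copy per vesicle, while a nanogram of synthetic circle contains roughly billions of copies. A tiny retained fraction could readily give twentyfold enrichment. Normal size, morphology and markers would look the same with RNA stuck outside, and three batches would reproduce the same carryover.

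So we can say that the preparations contain twentyfold more circCDK13, but we cannot call it packaged cargo. Most of the excess is probably surface-bound or co-pelleted. We should take RNA through the same procedure in vesicle-free medium, then compare untreated vesicles with those given proteinase K followed by RNase A, with and without detergent. RNase R would be unsuitable because it spares circles. Enclosed RNA should survive unless detergent is present, whereas I expect most of this signal to disappear without it. For real loading, we could express the circle in the producer cells and apply the same protection test.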